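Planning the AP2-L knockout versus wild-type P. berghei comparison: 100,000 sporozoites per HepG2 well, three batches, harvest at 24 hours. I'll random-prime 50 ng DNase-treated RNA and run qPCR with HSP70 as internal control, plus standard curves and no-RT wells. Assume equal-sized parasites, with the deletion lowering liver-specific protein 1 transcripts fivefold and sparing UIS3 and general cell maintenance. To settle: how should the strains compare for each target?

Your 50 ng of RNA will be mostly HepG2 RNA, so the comparison depends on HSP70 tracking the amount of parasite material in each well. With primers specific to P. berghei HSP70, it will correct for differences in infection rate and RNA input, and an uninfected well will confirm that the human transcripts contribute nothing.

One concern is that deleting a transcription factor could shift HSP70 itself. To erase a fivefold fall in LISP1, HSP70 would also have to fall fivefold per parasite, and even a twofold fall would leave LISP1 visibly reduced, at 0.4 of wild type. With equal-sized parasites and general maintenance spared, there is little reason to expect either change in this constitutive chaperone. UIS3 also provides a check, since a shifted reference would move its apparent level too.

The other concern is signal strength, because LISP1 peaks late in liver development and will be less abundant at 24 hours. However, a fivefold reduction costs only about 2.3 cycles, so this matters only if wild type is already close to your quantification limit. With 100,000 sporozoites per well, I would expect enough template, and your standard curves and no-RT wells will show whether the knockout signal is in range and clear of genomic background.

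You should therefore see HSP70-normalised LISP1 in the knockout at about 0.2 of wild type, a ΔΔCt of roughly +2.3 at near-perfect efficiency. Normalised UIS3 should be about the same in both strains, with a ratio near 1 and a ΔΔCt near zero. Raw HSP70 Ct values should be similar if infection rates match, though they may vary between batches. Calculate the knockout to wild-type ratio within each batch, and run the experiment as planned.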